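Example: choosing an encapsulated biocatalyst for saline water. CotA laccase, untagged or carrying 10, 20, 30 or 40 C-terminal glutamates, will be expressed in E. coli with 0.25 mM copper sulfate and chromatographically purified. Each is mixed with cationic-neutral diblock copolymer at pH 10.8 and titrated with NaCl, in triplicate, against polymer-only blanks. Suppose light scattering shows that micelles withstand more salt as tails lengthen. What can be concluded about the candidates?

Longer glutamate tails make the micelles more resistant to salt at pH 10.8, so the 40-glutamate variant leads on that property. The result does not yet identify the best biocatalyst for saline water.

The stability trend makes physical sense. These micelles are held together by attraction between the negatively charged enzyme and the cationic block, which salt weakens. Each added glutamate contributes another negative charge, and a flexible tail pairs with the polymer more effectively than scattered surface charges do. The polymer-only blanks show whether the polymer contributes particles of its own.

Light scattering, however, responds equally to active and inactive enzyme. CotA needs four copper ions per molecule, and expression in E. coli often leaves it incompletely loaded, even with copper in the medium. Loading and folding may vary between constructs and preparations, and an inactive protein with a long tail could still form excellent micelles. A severalfold difference in specific activity would be enough to outweigh a modest gain in salt tolerance. Encapsulation may also alter substrate access, and the enzyme's charge and activity will both change if the water is nearer neutral pH.

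Before choosing, measure copper per protein and specific activity for each variant, then compare the activity and retention of the encapsulated enzymes at the intended salinity and pH. The best candidate is the one that keeps the most working enzyme encapsulated under those conditions, and it may have an intermediate tail.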